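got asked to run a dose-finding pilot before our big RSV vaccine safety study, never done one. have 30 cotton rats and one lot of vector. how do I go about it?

Assuming the safety study tests for enhanced respiratory disease, you want a dose that induces antibody but still allows lung infection after challenge.

- Use six groups of five, aged 6 to 8 weeks: buffer alone and five tenfold vector dilutions. For an intramuscular adenovector, 10^5 to 10^9 particles is reasonable. For other platforms, work down from a known protective dose.
- Match the main study's route, schedule and challenge stock. Typically, you would vaccinate on day 0, boost on day 28 if planned, and challenge on day 49 with 10^5 PFU in 100 µL intranasally under anesthesia. For an A2-based adenovector, use RSV B Wash 18537, since nearly every seroconverter's lungs resist A2, even at a higher inoculum.
- Bleed before each dose and challenge for F ELISA and neutralization.
- Five days after challenge, titrate nasal tissue and one lung, and formalin-inflate the other for blinded histology. Controls should reach roughly 10^4 to 10^5 PFU/g, depending on strain.

Choose the dose giving the most animals with both antibody and lung virus, likely where about three quarters seroconvert, and use that yield to size the main study. Bracket it two- to threefold either side, alongside the full dose and formalin-inactivated RSV, mock and prior-infection controls. If groups jump from seronegative to fully protected, try intermediate doses or a later challenge.

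If you already know roughly where seroconversion fails, use two- to threefold steps instead, because the window is narrow. For Ad26 prefusion F, center them on 2×10^5 to 6×10^5 particles, though your lot may differ. Reserve enough single-use aliquots of this lot for both studies, and dilute fresh in formulation buffer, since dilute vector loses potency.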